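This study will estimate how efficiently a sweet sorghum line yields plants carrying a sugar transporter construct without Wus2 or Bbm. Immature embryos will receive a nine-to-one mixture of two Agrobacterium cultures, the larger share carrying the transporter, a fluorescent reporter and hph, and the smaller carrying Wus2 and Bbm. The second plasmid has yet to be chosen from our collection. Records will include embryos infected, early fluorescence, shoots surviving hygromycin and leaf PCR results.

**Prerequisite.** Before infection, we will verify that PLTP drives Wus2 itself, as well as Bbm. Qualifying plants arise from cells stimulated by WUS made in adjacent cells, which calls for strong expression. An Axig1:Wus2 plasmid, however reliable in single-vector work, could give a zero that we would wrongly attribute to the line.

**Endpoint.** Efficiency will equal independent, morphogene-free transporter events divided by embryos infected. Plants must be PCR-positive for transporter and marker and negative for both morphogenes. Those sharing an embryo will count separately only if adaptor-ligation PCR shows different T-DNA junctions, after wild-type background bands are excluded. Each culture will also be run alone.

**Sample size.** For ten events, a provisional rate of 0.10 and a twofold margin require 200 embryos. Early batches will update this rate, which may be lower in our line.

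**Interpretation.** Fluorescence will be reported only as delivery. Good delivery without trait-bearing shoots will prompt a check of Wus2 expression before enrolment of further embryos. Because support for the promoter explanation is limited, confirming it would require a side-by-side vector test.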